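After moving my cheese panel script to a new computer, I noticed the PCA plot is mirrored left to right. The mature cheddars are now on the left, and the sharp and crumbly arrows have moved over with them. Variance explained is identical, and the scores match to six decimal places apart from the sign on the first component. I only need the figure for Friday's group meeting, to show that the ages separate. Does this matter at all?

No, it doesn't matter. The sign of a principal component is arbitrary, and different computers or library versions can return either one. Your scores and arrows flipped together, so the mature cheddars are still sharp and crumbly, and the ages separate exactly as before. The figure is fine for Friday.

If the group has seen the old version and you'd like it to match, multiply both the PC1 scores and the PC1 loadings by minus one before plotting. To keep it that way on any computer, have the script do this whenever the loading for sharp is negative.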